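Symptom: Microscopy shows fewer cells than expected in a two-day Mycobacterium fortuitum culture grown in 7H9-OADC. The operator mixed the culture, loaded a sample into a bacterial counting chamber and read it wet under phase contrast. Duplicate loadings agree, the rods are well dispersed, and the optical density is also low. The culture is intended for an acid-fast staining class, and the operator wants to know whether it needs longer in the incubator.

Likely explanation: The culture really is thin. Misleadingly low counts from this medium arise when a drop is dried, fixed only with heat and taken through staining rinses, which carry off much of the smear. In that setting, following heat with UV-C lets the medium's albumin anchor the bacilli. Here the cells were counted in liquid inside a chamber. Nothing was rinsed, so nothing could wash off, and the measurement needs no fixation of any kind.

Remedy: Accept the count and manage the culture normally.

1. Calculate cells per mL by dividing the number counted by the chamber volume examined, in mL, and multiplying by any dilution factor.
2. If the total counted is small, read more squares. Counting about 100 cells gives a sampling error of roughly 10%.
3. Check the incubator temperature, aeration, and the age and size of the inoculum.
4. Incubate for another day, then repeat the chamber count and optical density.

If neither value rises, start again with fresh medium and a fresh inoculum.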